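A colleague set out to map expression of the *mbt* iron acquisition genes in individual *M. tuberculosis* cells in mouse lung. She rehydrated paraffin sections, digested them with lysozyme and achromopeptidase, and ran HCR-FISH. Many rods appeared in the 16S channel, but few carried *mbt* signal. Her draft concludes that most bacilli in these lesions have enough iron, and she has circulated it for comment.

These negatives may reflect poor probe entry. Her enzymes leave capsule and mycolic acids largely untouched, which abundant rRNA can disguise.

She should work inward on fresh sections with RNase inhibitor present, using amylase plus pullulanase, SDS, proteinase K, achromopeptidase and 0.2 M HCl (2.5 minutes). Two recombinant esterases, trehalose dimycolate hydrolase (1 mg/mL) and lysin B (1.5 mg/mL), then release mycolates (37°C, 2 hours). Lysozyme follows, and only afterward heat retrieval.

Because experience elsewhere is mixed, she should confirm detection of a known expressed mRNA before inferring anything about iron.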